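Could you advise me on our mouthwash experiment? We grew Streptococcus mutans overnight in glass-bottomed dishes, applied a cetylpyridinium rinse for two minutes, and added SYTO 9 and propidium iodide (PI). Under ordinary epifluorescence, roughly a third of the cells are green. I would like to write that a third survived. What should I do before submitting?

Green signal comes from SYTO 9 on both nucleic acids and the cell boundary, and PI leaves the boundary signal in place. Damaged cells that seem to have lost their nucleic acids thus become PI-negative rings, which your microscope shows as live. Write "at most a third of imaged cells survived, and at least two-thirds were damaged", provided red extracellular shells are rare. Next, inspect the green cells by structured illumination, move hollow ones into the damaged count, and plate for survival. Laboratories disagree about this pattern, so test for it in your species.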